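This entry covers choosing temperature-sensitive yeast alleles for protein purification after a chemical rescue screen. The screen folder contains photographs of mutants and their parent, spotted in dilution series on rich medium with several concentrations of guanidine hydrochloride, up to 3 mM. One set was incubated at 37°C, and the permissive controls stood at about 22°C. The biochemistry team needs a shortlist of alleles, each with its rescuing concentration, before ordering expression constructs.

1. Keep doses that inhibit the permissive control under consideration. Guanidine at 3 mM can block even wild-type colonies at 22°C while remaining usable at 37°C. Filtering on the cool plates could discard your best candidates.

2. Shortlist from the 37°C plates. Require better mutant growth with drug than without, at matched dilution and time, and check the parent there, because tolerance depends on temperature.

3. Test the parent on the same batch at 30°C. Normal growth argues against a pouring error.

4. Repeat failed controls at the warmest permissive temperature, using 0, 0.5, 1, 2 and 3 mM. Spot dilutions, since streaks understate inhibition, and incubate longer to reveal delayed colonies. The evidence covers few strains and defines no safe temperature, so check yours.

5. Before rejecting an allele as drug-sensitive, compare its drug/no-drug growth ratio with the parent's at the same temperature. Reduce the dose if the parent hardly grows, because ratios near zero cannot be ranked.

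6. Annotate an effect as Hsp104-related only when deleting HSP104 reproduces it without drug. Guanidine has other effects, and a wrong label would misdirect the biochemistry.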